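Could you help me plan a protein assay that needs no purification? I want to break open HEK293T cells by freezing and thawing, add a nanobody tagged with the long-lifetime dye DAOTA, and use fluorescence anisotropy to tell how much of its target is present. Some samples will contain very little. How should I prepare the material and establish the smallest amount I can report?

Background anisotropy in this lysate stays high after centrifugation, but a warm nuclease step lowers it. A limit based on spinning alone would therefore undersell your assay.

Compare an irrelevant DAOTA nanobody in spun lysate and buffer. If lysate reads higher, give fresh, magnesium-containing lysate 2 µL of UltraNuclease per 10^7 cells, hold it at 37 °C for 1.5 hours, then spin. Because the incubation alone may help, include one portion on ice and another warmed without enzyme. Verify that your target survives, and take your limit from equally concentrated, treated lysate lacking the target.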